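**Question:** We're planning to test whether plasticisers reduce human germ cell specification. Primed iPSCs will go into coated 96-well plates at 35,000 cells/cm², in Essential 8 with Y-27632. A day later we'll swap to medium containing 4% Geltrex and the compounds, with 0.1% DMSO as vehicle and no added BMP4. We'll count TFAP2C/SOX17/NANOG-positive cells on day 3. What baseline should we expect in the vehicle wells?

**Best answer:** You've used the familiar screening rhythm of plating one day and treating the next, but your treatment step also starts the differentiation. A rest is harmless only if the cells respond the same way afterwards. When their fate is decided within the first couple of days, you can't take that for granted.

Here, delaying the compounds also delays the Geltrex, and an overlay at 24 hours leads to epiblast-like or amniotic cysts with no germ cell-like cells. Expect a baseline near zero. Nothing can reduce that, so a harmful plasticiser would look just like vehicle.

To get germ cell-like cells, together with the amnion-like cells that induce them, the overlay must go on early, and roughly 2 hours after seeding works well. Why those hours matter is an open question. For your plates and medium, keep the density and overlay at 2.5 hours, using 4% Geltrex mixed cold into Essential 8 with 10 µM Y-27632. Leave the inhibitor in until 24 hours after seeding, then change to fresh overlay without it and renew daily. Put the compounds in from the first overlay, so that exposure covers the early decision.

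Vehicle wells should then contain a few percent positive cells on day 3. Before committing the library, confirm that this baseline stands clear of negative controls given the same early overlay plus 500 nM LDN193189 for the first two days.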